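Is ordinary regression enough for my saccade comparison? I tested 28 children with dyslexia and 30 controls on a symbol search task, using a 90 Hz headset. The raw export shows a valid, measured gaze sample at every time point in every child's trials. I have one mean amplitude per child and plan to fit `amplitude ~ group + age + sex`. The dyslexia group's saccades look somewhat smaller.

Yes, your model is suitable. Comparisons on slow trackers can mislead when one group loses more samples, because gaps shorten or delete saccades. In that case, you would also report a fit with percent invalid samples as a covariate. Your trials contain no missing samples, however, so gaps cannot explain the difference, and that covariate would be zero for everyone. Run the regression as planned, inspect the residuals as usual, and report the group coefficient in degrees with its confidence interval.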